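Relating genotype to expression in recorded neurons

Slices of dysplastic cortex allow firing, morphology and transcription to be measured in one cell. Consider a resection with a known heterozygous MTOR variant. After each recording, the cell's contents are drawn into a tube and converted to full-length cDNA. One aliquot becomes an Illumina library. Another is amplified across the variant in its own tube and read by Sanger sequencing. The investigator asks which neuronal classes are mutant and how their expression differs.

Genotyping from cDNA needs extra safeguards when barcoded molecules from many cells are amplified together and read by nanopore, since mutants can be heavily overcalled. In that design, only UMIs confirmed in the gene's Illumina reads establish carrier types, and barcode-only calls serve for expression within them. Any confirmed calls in microglia, whose status is debated, prompt a DNA test before removal.

These neurons, however, stay in separate tubes through to the Sanger trace. Their templates never share a reaction, and no barcode assigns the genotype, so one conventional set of calls is enough.

Check that the blank controls are clean, read both strands, and score a cell as mutant when the variant peak reproducibly exceeds background. Score failed reactions as missing. Describe the remaining cells as reference-only, since a carrier contributing n transcripts hides a balanced allele with probability 0.5^n. Then tabulate genotypes by neuronal class and compare expression within adequately sampled classes. Because the cells were chosen by eye, their mutant fraction need not match that of bulk tissue.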